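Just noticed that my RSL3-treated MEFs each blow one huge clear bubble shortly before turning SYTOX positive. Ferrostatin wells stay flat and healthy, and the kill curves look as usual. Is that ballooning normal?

Yes, that is typical of ferroptosis. Lipid peroxidation makes the plasma membrane leaky to ions, water follows, and the membrane lifts away from the cortex as one large, clear blister. SYTOX enters once the membrane finally gives way, which is the order you are seeing.

Ballooning also occurs in pyroptosis and other lytic deaths, so the shape alone does not identify the pathway, but your healthy ferrostatin wells and usual kill curves give you no reason to change anything. If you are quantifying images, keep scoring death by SYTOX-positive nuclei, since the bubbles can confuse automated cell outlines, and avoid washing before the readout because ballooned cells detach easily.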